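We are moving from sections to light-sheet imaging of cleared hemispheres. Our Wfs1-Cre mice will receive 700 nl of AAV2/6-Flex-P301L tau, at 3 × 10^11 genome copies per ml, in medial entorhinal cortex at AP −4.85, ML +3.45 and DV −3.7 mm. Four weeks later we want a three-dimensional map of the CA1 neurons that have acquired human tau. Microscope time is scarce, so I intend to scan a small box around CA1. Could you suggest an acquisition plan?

Change the surgery first: for a CA1 map, inject at DV −3.3 mm. Wfs1-positive layer II neurons are known for projecting to CA1, but the driver alone does not confine tau there. At your AP and ML, −3.3 gives CA1-selective spread, whereas −3.7 gives dentate gyrus spread with weaker CA1 labeling. Your box could miss the main destination.

Evidence for this shift is limited, so pilot both depths with a Cre-dependent reporter. Co-stain for Wfs1 and reelin, and see whether axons end in CA1 stratum lacunosum or the dentate molecular layer.

Then enlarge the scan to include the dentate and the injection site. Classify each injection by its center and ventral extent, blind to the hippocampal signal, and keep dorsal and ventral placements separate. In both subfields, count somata at least twice as bright as negative neurons in the same optical plane, and divide by the area sampled. CA1 minus dentate density should be positive after dorsal injections.

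Because CA1 also expresses Wfs1, reserve tissue for in situ hybridization to detect stray viral expression.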